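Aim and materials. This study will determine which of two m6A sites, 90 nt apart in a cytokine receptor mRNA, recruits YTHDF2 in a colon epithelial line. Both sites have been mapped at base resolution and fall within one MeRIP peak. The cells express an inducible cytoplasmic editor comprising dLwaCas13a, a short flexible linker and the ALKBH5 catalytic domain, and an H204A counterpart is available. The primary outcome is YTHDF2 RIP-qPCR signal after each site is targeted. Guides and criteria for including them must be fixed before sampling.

Guide eligibility. Each site will receive its own spacers, reverse-complementary to two or three unique 28-nt windows containing that adenosine, starting with −14 to +13. Adjacent placement, though suggested by ALKBH5's single-strand preference and by other editors, may leave the site unedited with this fusion and falsely exclude its role in recruitment. Because this boundary is sparsely documented, a guide between the sites will serve as an expected negative.

Editing check. Both sites will be assayed separately by SELECT after 24 hours of induction, since MeRIP would pool them. Relative product will be 2^(−ΔΔCt), normalised to an unmethylated position on the transcript and to uninduced cells. The guide that most increases product at its own site while sparing the other will advance. A site without confirmed editing will be reported as untested.

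Primary comparison. RIP signal will be divided by input for active, H204A and non-targeting conditions. Covering a site can itself displace YTHDF2, so methylation-dependent recruitment will be inferred only where the active editor lowers binding more than H204A with the identical guide.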